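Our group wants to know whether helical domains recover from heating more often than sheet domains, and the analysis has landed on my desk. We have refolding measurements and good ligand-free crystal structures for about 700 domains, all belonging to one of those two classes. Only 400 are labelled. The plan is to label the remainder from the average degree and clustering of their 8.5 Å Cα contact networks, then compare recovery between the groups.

Wrong labels would mix the groups and could wash out a real difference in recovery. At 8.5 Å I should expect many, because the classes overlap heavily there. It would be tempting to blame the averages for ignoring sequence separation, but the contact distance is the main cause. Near 5.5 Å, the same averages distinguish the classes, probably because short helical contacts complete triangles that sheets mostly lack. A generous radius gives sheets triangles too.

I therefore need to settle the networks before opening the refolding data.

1. I'll split the labelled domains by family into training and test sets. I want all 400 involved, since a few dozen can look separate by luck.
2. I'll construct networks at 0.1 Å intervals from 5.0 to 6.0 Å, then at 0.5 Å intervals to 8.5 Å, retaining adjacent residues. A coarse search could miss the window: separation starts below about 6 Å, while 5.0 Å leaves barely more than the chain.
3. I'll obtain k = 2E/N from each network's E edges and N residues. I'll obtain C by averaging 2t/[d(d−1)], with d neighbours per residue and t edges among them, counting residues with fewer than two neighbours as zero.
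4. I'll run a logistic regression on k and C for every radius and select one by cross-validation within the training set.
5. I'll measure test accuracy separately for helical and sheet domains, and state how broad the successful range is. Any overlap speaks only for the radii I tried.
6. If accuracy is adequate, I'll label the other 300 and compare recovery, allowing for relatedness within families. Repeating the comparison on the original 400 will show whether the conclusion leans on predicted labels.

If the window proves too fragile, I'll switch to links for chain neighbours, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides, which are less sensitive to distance. Any mixed folds added later will need another classifier.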